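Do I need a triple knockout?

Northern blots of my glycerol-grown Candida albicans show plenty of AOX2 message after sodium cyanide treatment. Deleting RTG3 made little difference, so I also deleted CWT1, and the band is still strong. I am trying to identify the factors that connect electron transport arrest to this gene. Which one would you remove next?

Check the stimulus first. Cyanide induces AOX2 mainly through Zcf2, apparently regardless of respiratory arrest, and both your deletions leave that route intact.

Run time courses with 10 µM antimycin A and 2.5 µM rotenone in wild type and the rtg3 strain. Divide the mutant's rise above baseline by the wild type's, in linear units. Low ratios implicate Rtg3 despite your blots.

Also compare a Complex IV mutant with and without cyanide. If AOX2 still rises when the target is missing, cyanide is doing something besides inhibiting it.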